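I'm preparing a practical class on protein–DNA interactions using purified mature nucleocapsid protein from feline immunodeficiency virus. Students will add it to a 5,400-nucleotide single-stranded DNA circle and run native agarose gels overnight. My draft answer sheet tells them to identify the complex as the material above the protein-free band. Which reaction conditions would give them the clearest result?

Have them look below that band too. Nucleocapsid can compact a floppy circle so much that it outruns free DNA despite the extra mass. Try 1 ng/µL DNA, 100 mM NaCl and 1 mM magnesium, titrating through 0.30–0.38 µM protein, or one per 8–10 nucleotides. Label trailing smears and well signal as aggregation, a separate step encouraged by concentrated samples, excess protein, low salt or missing magnesium. These settings come from HIV-1 NCp7, so pilot the feline protein first, checking that diluting both partners favours the fast band.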